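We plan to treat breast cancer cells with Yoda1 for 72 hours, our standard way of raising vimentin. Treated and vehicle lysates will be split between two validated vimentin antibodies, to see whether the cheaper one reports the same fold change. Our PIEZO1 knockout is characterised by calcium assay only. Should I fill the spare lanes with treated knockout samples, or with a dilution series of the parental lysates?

Days of dosing, backed only by an acute specificity test, would normally give me pause, since a compound can recruit other pathways in that time. Yoda1's late effects often require PIEZO1, but some can remain after the calcium response is lost. Labs report different outcomes, so you'd need to check before attributing the rise to the channel.

Your comparison makes no such attribution. Even if some vimentin arises independently of PIEZO1, both antibodies see the same lysate, so its origin cannot alter their agreement.

Use the dilution series. Load matching twofold steps for each antibody, and compare fold changes where both signals are linear.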